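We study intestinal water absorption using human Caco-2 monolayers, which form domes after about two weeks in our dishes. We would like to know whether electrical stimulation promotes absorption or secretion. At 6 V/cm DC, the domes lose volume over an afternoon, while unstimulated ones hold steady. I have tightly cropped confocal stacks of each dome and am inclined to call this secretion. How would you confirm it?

First widen your images and bring the surrounding cells to a halt. In kidney monolayers, field-driven migration can collapse domes that inflate once it is stopped, possibly because their rims fail. Your apparent secretion could therefore conceal inward flow. This rests on one kidney line and one drug, so test it in Caco-2.

Titrate the PI3K inhibitor LY294002 on flat cultures at 6 V/cm until motion along the field is near zero. Treat 25 µM as a starting guess, since overshooting can reverse migration. Take out drug-absorbing silicone stencils, preincubate for one hour and maintain the dose during perfusion.

Record stimulated and sham cultures, both with and without inhibitor, using 1 µm sections every ten minutes. Define acceptable local motion from the shams before seeing volumes, and use that threshold everywhere. Compare baseline-normalized volumes of stationary stimulated domes with inhibitor-treated shams, reporting the moving ones apart.

If shrinkage turns into growth as speed drops, the field favors absorption. Consider secretion only if motionless domes still shrink and you have excluded leaks.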